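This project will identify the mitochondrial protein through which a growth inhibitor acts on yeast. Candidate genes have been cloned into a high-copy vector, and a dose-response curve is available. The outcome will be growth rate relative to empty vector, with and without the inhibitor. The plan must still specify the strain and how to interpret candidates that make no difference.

Most people would start with the healthiest strain, but its reserves may make additional target protein redundant. We will instead pilot a likely target in both Hap1-defective BY4741 and Hap1-proficient W303, then screen wherever protection appears. A mild defect can expose protection, although the evidence covers only ferredoxin and copper. We will exclude antioxidant mutants, which can cancel the benefit or make it harmful. Negatives in W303 will remain unresolved until partial loss-of-function alleles are tested at a barely inhibitory dose. Hits will be retained even if restoring HAP1 abolishes their protection.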